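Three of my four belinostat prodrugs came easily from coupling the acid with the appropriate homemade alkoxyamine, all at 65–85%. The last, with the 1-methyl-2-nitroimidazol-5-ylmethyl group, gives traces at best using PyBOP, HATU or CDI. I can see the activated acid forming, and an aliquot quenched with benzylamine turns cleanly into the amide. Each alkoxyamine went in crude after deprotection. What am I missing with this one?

You're most likely missing the alkoxyamine itself. This particular one is unstable, so your crude probably contains very little. Your benzylamine quench shows activation is fine, and three good couplings vindicate the method. More coupling reagents are unlikely to help.

I'd make the other bond by O-alkylating the hydroxamic acid with the chloromethyl nitroimidazole (a potent alkylator, so handle it carefully). The catch is that belinostat's sulfonamide NH can also alkylate, so Boc-protect it before installing the hydroxamic acid. Activate the protected acid with 1.5 equivalents of CDI in dry THF for an hour, then stir overnight with 2 equivalents of hydroxylamine hydrochloride, checking that the Boc survives.

Deprotonate with 1.0 to 1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add one equivalent of chloride, then let it reach room temperature and stir for 18 hours. Deprotect with TFA at the end. O-alkylation can go in good yield with competing nitrogens protected, but pilot it on your scaffold. Sodium hydride in DMF can run away, so keep batches small and never heat them.

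To see whether you can skip protection, try 20 mg of belinostat with one equivalent each of chloride and potassium carbonate in DMF, from 0 °C to room temperature. Either way, N-alkylation gives an isomer of the same mass, so confirm the site by the methylene carbon shift and HMBC. Free hydroxamic acid also gives a red colour with ferric chloride, which your desired product shouldn't.

To confirm the diagnosis, check a small deprotection by NMR with an internal standard, both before and after evaporation. Also quench an aliquot into acetone and look by LC-MS for the oxime, 40 mass units above the alkoxyamine. If it's present until you concentrate, you could cleave the phthalimide, assuming that's your precursor, with 1.05 equivalents of methylhydrazine at 0 °C and filter cold straight into the preactivated acid, or precipitate the hydrochloride with HCl in ether. Don't count on either rescuing it.

If the crude does contain plenty of alkoxyamine, look at carryover. Residual hydrazine competes for the activated acid and gives a hydrazide you can find in your existing LC-MS traces, so cut the excess. Acid left from a Boc removal needs more DIPEA. Oxime in a sample you haven't quenched points to acetone in the solvent or glassware.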